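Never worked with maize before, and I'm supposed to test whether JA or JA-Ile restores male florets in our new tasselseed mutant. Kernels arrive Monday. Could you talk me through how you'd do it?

I'd pipette the hormone into the whorl while the tassel is still tiny, because floret sex is settled well before it emerges. JA applied this way rescues ts1 and ts2.

- Sow 3 cm deep in 10 litre pots at about 28 °C by day and 22 °C by night, with 16 hours of bright light and regular feeding. Short, cool days can feminise even normal tassels.
- Ask whether the kernels segregate. If so, genotype seedlings, since a rescued mutant resembles its normal siblings. Aim for ten mutants per treatment, plus spares and wild types, over two or three weekly sowings.
- From about four weeks, split a spare plant lengthwise every few days. Start when tassels approach 1 cm.
- Apply 1 ml of 1 mM JA, 1 mM JA-Ile or vehicle (0.1% ethanol, 0.05% Tween 20) every two days. Give at least three doses, or continue for two weeks if staging is uncertain. Keep irrigation water out of the whorl.
- At emergence, count male, female and mixed spikelets and check for pollen. Expect patchy rescue.

Include ts1 as a positive control if you can. If it doesn't respond, start earlier. Failure with JA-Ile alone may just reflect poorer uptake. Have tassel and ear bags ready so you can self any rescued plants.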